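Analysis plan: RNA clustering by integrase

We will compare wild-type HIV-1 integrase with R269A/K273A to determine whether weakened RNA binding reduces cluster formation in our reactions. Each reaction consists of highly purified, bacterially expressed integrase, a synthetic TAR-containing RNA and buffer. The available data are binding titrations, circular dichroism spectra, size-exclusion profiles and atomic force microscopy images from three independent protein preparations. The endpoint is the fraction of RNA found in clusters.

Integrase and RNA are the only macromolecules in these reactions, and the conclusion concerns only those reactions. R269A/K273A becomes ambiguous when used to explain a phenotype in cells or virions, because it also impairs binding to host INI1/SMARCB1. Here there is no INI1 to lose, so the standard mutant comparison is appropriate and no INI1 assay is needed.

We will first compare spectra and elution profiles to check for misfolding or altered oligomerisation. Binding curves will be background-corrected and compared at matched salt and RNA concentrations. An analyst unaware of sample identity will then score the images using a fixed cluster threshold, set from RNA-only and protein-only controls.

Fields will be averaged within each protein preparation, which will be the unit of replication. We will report the difference in clustered fraction between mutant and wild type at equal protein concentration, with its confidence interval.

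If binding and clustering both decline while protein quality is preserved, we will conclude that RNA binding through these residues supports clustering in this defined system.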